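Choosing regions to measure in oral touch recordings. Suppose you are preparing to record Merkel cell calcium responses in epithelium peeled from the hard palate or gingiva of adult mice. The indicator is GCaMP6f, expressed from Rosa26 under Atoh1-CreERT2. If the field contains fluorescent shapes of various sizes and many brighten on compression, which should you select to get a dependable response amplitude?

Change the driver to VGLUT3-Cre before selecting anything. With Atoh1-CreERT2, roughly nine tenths of the labeled area in these tissues lacks keratin 8 (K8), the marker of mature Merkel cells. Picking the strongest responders will not help. Non-Merkel epithelial cells, probably keratinocytes, respond without any input from Merkel cells, and their Fura-2 signals are two to three times as large. Tighter outlines alone are not a demonstrated cure.

To set up the replacement:

1. Immunostain whole mounts of each region for GFP and K8.
2. Calculate the K8-positive share of labeled cells, or of labeled area if borders are indistinct. Treat gingival clusters and scattered cells as separate populations. About 90% is a pass.
3. Select single cell bodies 9–12 µm in diameter, avoiding the afferent fibers that this driver also labels.
4. In gingiva, select from clusters only. About three in four scattered cells are K8-negative.
5. Remove cells that stay bright without recovering.

Report an amplitude as a Merkel cell's only if that cell stains for K8 or its population passes.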